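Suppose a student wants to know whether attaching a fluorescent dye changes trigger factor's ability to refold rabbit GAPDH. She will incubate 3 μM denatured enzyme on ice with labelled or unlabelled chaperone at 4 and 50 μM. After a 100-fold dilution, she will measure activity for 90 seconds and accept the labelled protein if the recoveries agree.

**1. Why does a 90-second reading with such a large chaperone excess stand out?**

It risks sampling only the lag. Trigger factor retains largely folded monomers and slows their assembly into active tetramers, increasingly so at higher concentrations. Two similarly low early rates could conceal different recoveries.

**2. What should she measure?**

She should follow each curve until it has finished bending upward, then calculate 100 × steepest sustained linear slope / slope of an equal amount of native GAPDH. A 30–60 minute pilot at 50 μM is a reasonable but unproven start. She should extend it if the slope is still climbing, while watching for substrate exhaustion and product accumulation.

**3. When can she accept the labelled protein?**

She must first check carryover, since even late slopes can be lower at high chaperone. For each preparation, she splits a lagging 4 μM reaction, raises one assay to 0.5 μM chaperone, and treats native enzyme likewise. If final slopes fall, she equalizes carryover. She should accept the label for this purpose if the resulting recoveries agree.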